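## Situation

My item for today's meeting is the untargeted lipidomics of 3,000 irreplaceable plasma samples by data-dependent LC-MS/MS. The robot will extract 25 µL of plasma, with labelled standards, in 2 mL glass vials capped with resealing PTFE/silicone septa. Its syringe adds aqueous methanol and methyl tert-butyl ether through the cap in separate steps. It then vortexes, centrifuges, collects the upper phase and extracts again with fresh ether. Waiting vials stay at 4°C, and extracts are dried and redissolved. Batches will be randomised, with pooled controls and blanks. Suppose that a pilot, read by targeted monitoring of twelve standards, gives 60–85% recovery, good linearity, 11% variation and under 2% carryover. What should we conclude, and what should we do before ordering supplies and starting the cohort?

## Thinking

The pilot would show that twelve standards survive extraction reproducibly. But would a heavily contaminated extract give the same numbers? It could, because targeted monitoring ignores every other mass, and steady ion suppression can leave linearity and precision intact. Data-dependent acquisition spends its fragmentation scans on the most intense ions, whatever they are.

So I need to ask whether this process has a real source of such ions. The glass is an unlikely one. Evaporation through pierced caps is possible, but cooling and labelled standards limit the damage, and the variation is acceptable. Carryover has been measured and is low. Incomplete recovery matters little if it is consistent.

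The septa are harder to dismiss. PTFE protects the silicone only until the needle goes through. Here it is pierced before vortexing, then pierced repeatedly, with ether splashing against the holes and vapour reaching them while vials wait. I know as a matter of materials chemistry that ethers swell silicone and extract siloxane oligomers. Those would follow the lipids into the upper phase, survive drying and probably elute among them. They could suppress lipids and take their fragmentation scans while the twelve standards still looked respectable.

Would the cohort's controls rescue me? Blanks would expose the contamination, and randomisation would spread it evenly, but neither recovers spectra that were never acquired. I think leaching is likely, although I cannot tell whether it would be bad enough to cost identifications.

That is cheap to find out. I will put blanks and expendable pooled plasma through the complete robot sequence, including the longest wait, using both these septa and a silicone-free closure. I will read them with the actual untargeted method, looking for ion series spaced by 74.019 Da and comparing the numbers of lipids identified. The alternative closure must also hold the ether after piercing.

My recommendation today is that the pilot supports recovery of the standards but leaves untargeted performance untested. We hold the bulk order and the cohort until that comparison is done, and buy these septa only if they cost us no lipid coverage.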